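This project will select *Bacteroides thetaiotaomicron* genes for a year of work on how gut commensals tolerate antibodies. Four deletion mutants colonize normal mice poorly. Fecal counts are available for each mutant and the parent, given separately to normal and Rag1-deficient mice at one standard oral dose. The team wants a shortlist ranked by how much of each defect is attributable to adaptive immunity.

Each count reflects how many cells were given, how well they established, and how far the host let them expand. In a permissive host, a generous inoculum may bring weak and strong colonizers to the same level. Ranking the existing counts could therefore favor genes unrelated to antibodies. Because this effect has little direct documentation, we will test for it before ranking.

Each strain will be piloted in Rag1-deficient mice at the standard dose and at tenfold steps below it. Separation at a dose giving reliable, readily measured parent colonization will be confirmed with about ten new animals per group, including complemented strains.

Both hosts will then receive identical doses. At each, we will calculate the gap as mean log10 parent burden minus mean log10 mutant burden, subtract the deficient-host gap from the normal-host gap, and test the strain-by-host interaction. Gaps involving undetectable mutants will be marked as lower bounds, and all doses will be reported.

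Priority will go to mutants that match the parent in deficient mice even near its colonization threshold, and whose defect in normal mice appears as adaptive responses develop.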